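Why might the same cells answer the same stimulus differently?

Purified rat insulin-producing cells divide when given glucocorticoids soon after seeding. After about a week without serum they remain alive but can stop responding, for unknown reasons. A late dose makes an active compound seem useless.

Yeast's ADH2 promoter drives strong expression in cells raised on ethanol. It is weak when minimal-medium cultures turn to ethanol after exhausting glucose, possibly because protein synthesis is then limited. In both cases, the period before the test helps to set its result.

**Exercise**

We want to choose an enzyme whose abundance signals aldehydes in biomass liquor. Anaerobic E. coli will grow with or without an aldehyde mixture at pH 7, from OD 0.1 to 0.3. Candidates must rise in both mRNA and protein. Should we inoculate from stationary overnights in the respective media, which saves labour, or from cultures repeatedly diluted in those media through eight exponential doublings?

**Solution**

The options differ in what the cells experience beforehand, and such experience can outlast a short assay. The overnight corresponds to the week of waiting or the glucose exhaustion, and a rejected marker to the dismissed drug. Here, though, the suspected residue is stable protein, which growth can dilute.

Its direction is a particular fact of fermentation. Untreated overnights accumulate acetaldehyde and can induce detoxification enzymes more strongly than treated ones, which clear their aldehydes. Suppose control and treated inocula hold ten and two times the normal level. With a third of the biomass inherited, sixfold induction appears as (2/3 + 4)/(10/3 + 2/3), or about 1.2. A good marker would be discarded.

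Thus an induced transcript with level protein may reflect the control's inheritance, even with matched media and no classic stationary-phase genes among the candidates. Choose the repeatedly diluted cultures. Because the evidence is circumstantial, also measure any discordant enzyme in both inocula, and resample after further growth before rejecting it.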